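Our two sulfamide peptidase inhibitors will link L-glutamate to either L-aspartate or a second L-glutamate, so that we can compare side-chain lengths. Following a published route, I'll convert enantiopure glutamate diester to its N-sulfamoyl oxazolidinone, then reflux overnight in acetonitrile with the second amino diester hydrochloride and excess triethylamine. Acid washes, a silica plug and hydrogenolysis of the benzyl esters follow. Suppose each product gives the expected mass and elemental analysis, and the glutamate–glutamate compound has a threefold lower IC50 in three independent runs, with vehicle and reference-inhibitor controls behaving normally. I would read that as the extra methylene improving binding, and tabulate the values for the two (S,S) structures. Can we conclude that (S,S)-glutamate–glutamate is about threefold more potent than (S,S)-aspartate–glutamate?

An IC50 reports inhibition by everything in the sample, divided among molecules assumed to have the drawn structure. Three runs with normal controls support a real difference between these two samples, but assigning it to one methylene requires that they differ in nothing else important.

Incomplete debenzylation or cyclization with loss of alcohol would change the formula, so the mass and elemental analysis argue against either as a major component. Elemental analysis also excludes enough salt or water to cause a threefold weighing error. Neither measurement, however, distinguishes stereoisomers, and the (S,S) assignment rests entirely on the starting materials.

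The question is then whether configuration must survive the coupling. No bond to either stereocentre needs to break, but each carries a hydrogen next to an ester, and the mixture spends a night near 82 °C with excess triethylamine. The activated glutamate also bears a strongly electron-withdrawing sulfamoyl group and can react through a neutral N-sulfonylamine, which would further acidify that hydrogen. The incoming aspartate is itself relatively prone to base-promoted racemization. Epimerization is therefore a credible risk, and its extent need not match between the two reactions. A published route does not establish the stereochemical purity of these batches, and acid washes and a silica plug are unlikely to remove diastereomers.

This could matter on the scale of the claimed effect, because peptidases usually discriminate strongly between configurations. If only (S,S) inhibits, samples containing 90% and 30% of it would differ threefold with identical intrinsic potency. That would take extensive scrambling, but smaller differences would still distort the ratio, and equal scrambling would leave both tabulated values wrong. Another stereoisomer might also be active. Repeating the assay would reproduce any of these errors faithfully.

As it stands, the result would show only that the glutamate–glutamate preparation is about threefold more potent. Before assigning the values to (S,S) structures, I would require chiral HPLC of both final products, using a method shown to resolve their stereoisomers. If both are essentially pure (S,S), the comparison stands, and otherwise that isomer should be isolated and reassayed.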